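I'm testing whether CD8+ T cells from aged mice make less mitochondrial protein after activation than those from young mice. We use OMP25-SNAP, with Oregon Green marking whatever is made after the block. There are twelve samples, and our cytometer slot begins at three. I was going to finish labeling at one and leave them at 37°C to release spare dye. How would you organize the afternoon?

Move the labeling so that your final cold wash ends at three, then run the samples straight from ice. Almost every cell should label, but over two warm hours a subset goes dim through mitophagy. Any age difference in clearance would then pass for a difference in production.

Estimate synthesis from that immediate reading, subtracting tag-negative background and checking a freshly blocked control for residual dye. Rewarm separate portions with and without 20 nM bafilomycin A, and read them at half past three, four and five. Fading that the drug slows should be reported as turnover.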